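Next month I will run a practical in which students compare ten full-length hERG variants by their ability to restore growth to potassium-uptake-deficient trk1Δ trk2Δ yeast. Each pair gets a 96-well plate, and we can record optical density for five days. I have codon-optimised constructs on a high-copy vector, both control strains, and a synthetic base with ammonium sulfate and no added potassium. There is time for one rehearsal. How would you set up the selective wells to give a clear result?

Most people would add 1 mM KCl or less, reasoning that harsher selection gives a cleaner contrast. That works for efficient uptake proteins, but with hERG the class would probably see no growth from any allele. This channel offers only modest help, so aim slightly below the potassium level that lets vector-only cells grow. Your provisional recipe should contain 7.5 mM, since rescue is expected at roughly 5–10 mM.

Spend the rehearsal checking that figure. Reports are mixed, and ammonium, pH and stray potassium can all move the threshold. Prepare your base as inducing medium at pH 6.0, using a buffer without potassium, and add 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl. Pregrow both controls at 100 mM, wash carefully, seed replicate wells at OD 0.05, and read at room temperature.

Measure growth rates as slopes of ln(blank-corrected OD) over time. Give the class the concentration where hERG most exceeds a nearly stationary empty vector. Every plate should carry both controls, a known inactive allele, and 100 mM wells to reveal sick cultures.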